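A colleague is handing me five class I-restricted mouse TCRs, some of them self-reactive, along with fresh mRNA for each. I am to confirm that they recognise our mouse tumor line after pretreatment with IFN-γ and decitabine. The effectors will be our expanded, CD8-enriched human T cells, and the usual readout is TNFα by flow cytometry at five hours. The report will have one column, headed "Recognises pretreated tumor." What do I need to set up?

Self-reactive mouse TCRs and a TNFα-only panel make me pause. In a human effector line of this sort, some of those receptors give barely any TNFα on cultured normal splenocytes while the degranulation marker CD107a is plainly positive. If I had to say that a receptor spares normal cells, I would need both markers.

But my one column concerns pretreated tumor. TNFα detects these receptors on tumor cells given IFN-γ, with or without decitabine, and I am making no statement about normal cells. The usual assay fits the job.

1. I will pretreat the tumor cells with IFN-γ and decitabine on our normal schedule, then wash and count them. This step matters because pretreatment raises MHC class I, and weaker TCRs can be hard to detect on tumor cells that start with little of it.

2. I will transfect the effectors with each TCR mRNA together with mouse CD8α/β, and prepare an irrelevant TCR in the same way. I will check surface TCR expression so that a failed transfection is not mistaken for a lack of recognition.

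3. Each population will go into wells with pretreated tumor and wells with medium alone. The irrelevant TCR on the same tumor cells will show how much the human effectors respond to these targets regardless of the test receptor.

4. One hour into the coculture, I will add brefeldin A (GolgiPlug) and monensin (GolgiStop) at 1:1000 each, so that cytokine accumulates inside the cells.

5. At five hours, I will stain surface markers, fix and permeabilise the cells, and stain for human TNFα. I will gate on live effectors and use the same gates throughout.

6. I will compare each receptor's TNFα-positive fraction on tumor with its medium-only well and with the irrelevant TCR on tumor.

Any receptor clearly above both controls gets a yes under "Recognises pretreated tumor." I am going ahead with the TNFα panel as it stands.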